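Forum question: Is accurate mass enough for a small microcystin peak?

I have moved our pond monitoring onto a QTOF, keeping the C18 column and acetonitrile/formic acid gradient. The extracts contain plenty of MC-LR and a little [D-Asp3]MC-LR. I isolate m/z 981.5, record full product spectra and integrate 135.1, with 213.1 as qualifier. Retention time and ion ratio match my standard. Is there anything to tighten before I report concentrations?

Best answer: Most people would narrow the mass window, but that cannot separate isomers. MC-LR can be accompanied by variants lacking an Adda backbone methyl, which coelute with your analyte and give identical 135.1 and 213.1 fragments. They inflate the result while your checks pass.

Reprocess samples and standards with fragments that locate the missing methyl. Quantify on 981.5 → 539.3 and qualify on 375.2. Also extract 553.3 and 361.2, shifted by 14 Da, because coincident peaks there reveal the variants. Confirm separation from [Dha7]MC-LR, which also gives 539.3 and elutes near MC-LR.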